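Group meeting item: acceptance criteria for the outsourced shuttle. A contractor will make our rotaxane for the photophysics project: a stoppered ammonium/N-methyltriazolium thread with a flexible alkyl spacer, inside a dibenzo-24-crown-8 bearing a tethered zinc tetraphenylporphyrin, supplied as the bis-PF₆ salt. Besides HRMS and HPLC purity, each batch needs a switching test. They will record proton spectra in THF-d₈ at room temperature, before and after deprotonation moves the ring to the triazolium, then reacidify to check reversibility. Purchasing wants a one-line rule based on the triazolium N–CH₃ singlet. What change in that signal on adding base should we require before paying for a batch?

In a plain dibenzo-24-crown-8 shuttle, I would expect base to move the N-methyl singlet upfield by a few tenths of a ppm, as the arriving crown's benzene rings shield it. That rule assumes the triazolium starts out in an ordinary solvent environment.

Here it is tethered to a porphyrin, whose ring current can shield a methyl above its face by several ppm. While the crown sits on the ammonium, the flexible spacer lets the bare triazolium fold back onto that electron-rich surface. A reach of one or two nanometres implies an effective concentration of tens of millimolar, so an association constant of only 10 per molar would fold perhaps a quarter of the molecules. That could give around 1 ppm of shielding before any base is added, more than the whole expected switching signal.

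Would THF prevent this? At about 12 M it should occupy the zinc and largely outcompete the freed amine, so I discount amine coordination. But it leaves the opposite porphyrin face available, and its modest polarity permits cation attraction to that face, even with some competition from PF₆ pairing. After deprotonation, the crown encircles the triazolium and should hinder the stacking. The methyl could then lose more porphyrin shielding than it gains from the crown.

I therefore lean toward a net downfield shift in a good batch. I'm only moderately sure of the sign and cannot predict the size, but I am confident that demanding the usual upfield shift risks rejecting working material. I would have the first batch's ring position established in both states by ROESY, and take the numbers from that. The rule would read: "On adding base, the N–CH₃ singlet must move completely to the validated reference position, even if downfield, and return on reacidification, each within 0.05 ppm under identical conditions."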